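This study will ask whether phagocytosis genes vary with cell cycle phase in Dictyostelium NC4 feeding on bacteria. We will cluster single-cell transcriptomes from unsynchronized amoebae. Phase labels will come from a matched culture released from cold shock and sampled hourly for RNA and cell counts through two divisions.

Convention takes the first division as the M/S reference, but it can fit unsynchronized cells badly. In axenic AX3, cytokinesis markers match genes peaking 5–7 h after release, before the second division, while growth markers match 3 h. Whether bacterially fed NC4 behaves likewise is an open question. We will therefore plot cluster markers, mitotic genes and ribosomal genes beside our counts, and verify labels with PCNA-staged cells. If cytokinesis markers rise similarly before both divisions, either run-up will serve. If the AX3 pattern appears, we will use the second run-up for late G2/M/S and the ribosomal peak for growth.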